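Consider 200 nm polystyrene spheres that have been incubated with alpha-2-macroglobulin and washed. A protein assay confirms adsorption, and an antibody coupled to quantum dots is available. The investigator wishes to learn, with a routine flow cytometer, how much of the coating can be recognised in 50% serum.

Most people would first stain in buffer and dilute towards single particles. Dilution loses the particles in noise, and buffer overstates access: even target-depleted serum typically leaves only 5–20% of the signal, although the epitopes remain.

Instead, hold particles near 10¹¹/mL so that each event contains many, and compare saturating labelling in both media, unwashed. Exclude protein loss by labelling serum-exposed, washed particles in buffer. Exclude optical interference by reading prelabelled particles in serum. If both match buffer and depletion is verified, binding is hindered. The range rests on few targets, so measure yours.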